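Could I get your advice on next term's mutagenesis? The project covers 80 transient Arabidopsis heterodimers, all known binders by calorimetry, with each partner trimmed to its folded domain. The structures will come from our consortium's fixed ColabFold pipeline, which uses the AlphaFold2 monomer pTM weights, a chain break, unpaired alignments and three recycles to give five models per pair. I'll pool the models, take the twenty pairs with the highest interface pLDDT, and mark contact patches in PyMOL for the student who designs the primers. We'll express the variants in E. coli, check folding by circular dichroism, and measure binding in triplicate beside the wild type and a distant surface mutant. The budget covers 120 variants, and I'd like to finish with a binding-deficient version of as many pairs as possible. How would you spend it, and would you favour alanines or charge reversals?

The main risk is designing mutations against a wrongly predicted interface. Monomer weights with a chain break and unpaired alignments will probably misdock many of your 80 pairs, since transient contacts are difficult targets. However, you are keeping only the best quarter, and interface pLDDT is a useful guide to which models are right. Useful need not mean best, though, and rescoring costs little beside 120 proteins. Is there a sharper filter for the models you already have? The answer comes from a small amount of experimental data and could not be worked out from your plan. With monomer weights, interface pLDDT recognises excellent models but is less good at telling approximately right ones from wrong ones. Interface energy tends to do better, possibly because misdocked chains often barely touch. Experience across labs is mixed, so test both scores on similar transient complexes whose structures are known.

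Keep the pipeline, then apply constrained Rosetta relaxation to every model and shortlist twenty pairs by the most negative cross-interface energy, with confidence as supporting evidence. Start with two interface mutants and a distant control for each, making 60 variants. I would favour charge reversals near the centre of the patch, since alanines often need a hot spot to abolish binding. Save the other 60 for combining partial hits and adding pairs in energy order.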